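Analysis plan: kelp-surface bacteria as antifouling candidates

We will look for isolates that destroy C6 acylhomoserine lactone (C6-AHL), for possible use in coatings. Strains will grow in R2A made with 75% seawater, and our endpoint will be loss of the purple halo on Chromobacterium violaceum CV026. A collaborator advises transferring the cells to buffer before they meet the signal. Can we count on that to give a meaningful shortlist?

Yes, incubation in buffer finds real degraders, although no direct comparison with incubation in medium has been made. Without the transfer, seawater R2A alone can abolish the CV026 response within a day, and our shortlist could include the entire collection.

Each strain will grow for 24 hours in R2A. We will pellet the cells, remove the medium, and resuspend them in 0.5 mL of 1× phosphate-buffered saline (PBS) containing 10 μM C6-AHL. After overnight shaking at 30°C, supernatants will be tested on CV026. Every batch will include PBS with AHL and no cells, handled identically.

That control determines whether a batch enters the analysis. If its halo is weak or missing, we will exclude the batch, check the AHL stock, buffer and biosensor, and repeat.

Strains that leave the halo intact will be reported as having no activity detected, since any enzyme already secreted is discarded with the medium. Strains that remove the halo in a batch with a strong control will advance to confirmation before any coating work.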